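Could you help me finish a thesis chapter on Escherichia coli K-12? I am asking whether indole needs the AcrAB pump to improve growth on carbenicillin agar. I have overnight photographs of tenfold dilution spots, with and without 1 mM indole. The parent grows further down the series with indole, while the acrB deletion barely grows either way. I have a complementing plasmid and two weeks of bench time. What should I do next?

Most people would lower the carbenicillin for the mutant and repeat at 1 mM indole. That does half the job, because the deletion may also change how much indole protects. Your mutant could respond at a quarter of the parent's dose and still look unresponsive at 1 mM.

Choose a carbenicillin dose for each strain that gives similarly strong inhibition. Pour that dose and drug-free agar at 0, 0.1, 0.25, 0.5 and 1 mM indole. Bag each indole level separately to contain the vapour, and count spots at 24 hours. At each level, divide the viable count with drug by the count without it. Protection is the log10 of that fraction minus the corresponding value without indole.

If the mutant gains nothing, add 0.05 mM, 2 mM if tolerated, and adjacent carbenicillin doses. Repeatable protection at any concentration means acrB is not strictly required. Claim a requirement within your range only if the curve stays flat and your plasmid restores it.

The evidence that efflux mutants need less indole is qualitative and mainly from Pseudomonas, so look in both directions.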